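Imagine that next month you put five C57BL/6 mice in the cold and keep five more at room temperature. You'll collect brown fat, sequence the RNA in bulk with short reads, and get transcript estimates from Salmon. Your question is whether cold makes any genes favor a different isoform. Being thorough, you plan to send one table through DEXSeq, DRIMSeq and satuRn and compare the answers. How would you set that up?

I'd start by giving up the single table. Isoforms share sequence, so many reads are ambiguous and the counts are extra noisy. You can divide each transcript's counts by a measure of that noise, its quantification overdispersion. But look at what happens in simulated mouse data. DEXSeq gets its false discoveries under control, for genes only. DRIMSeq hardly improves, so drop it. And satuRn actually ranks worse, so it keeps raw counts.

My first choice is a fourth tool, edgeR, version 4.6.0 or newer. Ask Salmon for 100 Gibbs resamples, load them with catchSalmon, and divide the counts by the Overdispersion column. Then filter, normalize, run glmQLFit and run diffSplice. That combination gives the best rankings and holds the false discovery rate, though we can't yet say how much of that comes from dividing.

Labs don't all get the same results, so rehearse. Simulate reads for five mice against five, with realistic variation and planted switches, and try both inputs several times. Unless a rival finds clearly more switches while controlling errors, use edgeR on divided counts.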